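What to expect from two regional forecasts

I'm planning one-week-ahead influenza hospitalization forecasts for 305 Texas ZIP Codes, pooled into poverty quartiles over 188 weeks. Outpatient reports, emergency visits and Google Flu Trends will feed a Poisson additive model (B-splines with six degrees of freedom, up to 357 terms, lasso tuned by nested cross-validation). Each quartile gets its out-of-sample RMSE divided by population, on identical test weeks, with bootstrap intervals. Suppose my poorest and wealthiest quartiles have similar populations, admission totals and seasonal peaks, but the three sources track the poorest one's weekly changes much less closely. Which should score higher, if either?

I picture someone with influenza who falls ill, perhaps searches online or visits a clinic, and is admitted several days later. The forecast works when those early traces reliably precede admission. Someone who waits at home or uses a non-reporting clinic leaves less warning, yet still appears in the hospital count. Whatever the cause here, I am told that the sources follow the poorest quartile's weekly changes much less closely, so more of those changes should end up as forecast error.

I first wonder whether the score could mostly reflect disease burden, since more admissions bring more counting noise and larger absolute errors. But populations, totals and seasonal peaks are similar, so the denominators and Poisson noise floors should be similar too. Identical test weeks also mean that neither group faces a harder season. Counting noise could narrow the relative gap if admissions were very sparse, but pooling roughly 75 ZIP Codes per quartile helps, and it would not systematically reverse the order.

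I also wonder about fitting up to 357 terms to 188 weeks. Without a penalty, overfitting could swamp the comparison. Here the lasso shrinks the model, nested cross-validation keeps tuning separate from testing, and both quartiles get the same procedure. With weaker predictors, the poorest quartile's model should fall back towards a flatter forecast and miss more of the real rises and falls. Shrinkage cannot recover information that the inputs lack.

I expect the poorest quartile to have the higher RMSE per resident, meaning worse forecasts. With burden and population matched, that can reasonably be read as these sources predicting its admissions less well. The size of the gap depends on how much error is unavoidable counting noise, and the bootstrap interval for the difference will show how precisely it is estimated.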